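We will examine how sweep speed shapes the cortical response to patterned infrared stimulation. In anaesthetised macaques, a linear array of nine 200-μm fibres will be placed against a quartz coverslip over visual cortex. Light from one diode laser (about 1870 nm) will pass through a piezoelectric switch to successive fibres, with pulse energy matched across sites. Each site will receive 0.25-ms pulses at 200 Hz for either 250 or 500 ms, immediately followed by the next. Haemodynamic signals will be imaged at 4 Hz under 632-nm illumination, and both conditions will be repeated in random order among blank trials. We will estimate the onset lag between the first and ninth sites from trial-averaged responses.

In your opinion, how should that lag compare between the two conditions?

The ninth site begins receiving light eight dwell periods after the first, so the imposed lag is 2 seconds with 250-ms trains and 4 seconds with 500-ms trains. The haemodynamic response adds its own delay, but a delay shared by both sites cancels on subtraction. Longer trains should give larger responses that cross a fixed threshold sooner, but this also affects both ends of the array.

Slow switching could delay or clip each train. Piezoelectric fibre switches typically settle within milliseconds, however, comparable to the 5-ms pulse interval, so perhaps a pulse or two would be lost out of 50 or 100. Even a generous 10 ms added at every transition would total only 80 ms, less than one frame and the same in both conditions. Switching would need to take a substantial fraction of the dwell time to distort the comparison, which is implausible here.

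Spatial overlap could shorten the apparent lag if activity evoked by earlier fibres reached the ninth site ahead of its own stimulation. Neighbouring responses probably will overlap, but the end fibres are at least 1.6 mm apart. Light at 1870 nm is absorbed within a few hundred micrometres, and the early deoxygenation signal at 632 nm is fairly local. Spread may advance the ninth site's onset somewhat, but erasing the difference would require the first site's response to dominate across the whole array, which is unlikely with focal stimulation.

The lag should therefore be about twice as long in the 500-ms condition, roughly 4 seconds against 2 seconds, with overlap possibly trimming both values. At 4 Hz these correspond to about 16 and 8 frames, a difference that trial-averaged responses should readily resolve.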